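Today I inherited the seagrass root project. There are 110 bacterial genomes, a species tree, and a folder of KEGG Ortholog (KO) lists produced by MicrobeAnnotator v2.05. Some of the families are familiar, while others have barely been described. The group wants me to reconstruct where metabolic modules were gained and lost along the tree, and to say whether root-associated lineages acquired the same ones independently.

I should remove or rescore every KO whose KOfam profile lacks a bit score threshold before I map anything onto the tree. This MicrobeAnnotator version lets any match to those profiles through, no matter how weak. If one such KO completes a module, chance matches in distant lineages will look like independent gains, exactly what the group hopes to find. Restricting myself to KOfam-sourced calls would preserve the problem.

So I need the metadata for the release that was actually used. I'll list the entries with no numeric threshold and subtract them from all 110 genomes. For any I can't do without, I'll run the profile against its own building sequences, note the minimum score, and bring back only hits that reach it. The stray-KO option in anvi'o offers this. If I can't rescore, the modules concerned are unassessed, and I must code them as unknown in the reconstruction.

The other profiles are simpler, since a hit that meets its threshold stays. But the barely described families probably have real homologs scoring below the line, and those would look like losses. I'll need unfiltered search results, even if that means searching again. For every protein without an annotation, I'll pull the hits having both an e-value of 1e-5 or lower and a bit score of at least 50% of the threshold. If they name a single KO, I assign it. If they name several, the protein stays blank. In anvi'o I would specify that fraction explicitly.

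Then I'll recompute completeness, using the lowest-e-value accepted hit per protein, and compare the original, stripped, and final matrices. Short modules that turn up complete in unrelated families get traced to their hits.

These cutoffs aren't proven optimal, and their support is computational. A recovered protein might use a related substrate. Before claiming any gain or loss, I'll look at reference alignments, conserved domains, and adjacent pathway genes.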